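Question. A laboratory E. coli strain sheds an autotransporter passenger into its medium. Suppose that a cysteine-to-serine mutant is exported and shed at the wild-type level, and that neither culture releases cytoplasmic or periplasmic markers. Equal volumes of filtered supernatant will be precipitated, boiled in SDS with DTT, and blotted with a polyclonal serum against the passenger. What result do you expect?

Model answer. Lysis could put passenger into the medium, but the absence of internal markers excludes it.

A subtler issue is that one antibody is comparing two proteins that may fold differently. A fold that conceals binding sites makes a protein seem scarce. On fixed, intact cells, a single substitution can apparently do this so thoroughly that an exported passenger gives no polyclonal staining, which is why dark cells need an independent export test.

However, the altered fold must survive until the antibody arrives. Here, boiling with detergent and reductant unfolds both passengers, and even a mutant that is invisible on cells can blot normally. Expect two bands of similar size and intensity, and read them directly as evidence of export.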